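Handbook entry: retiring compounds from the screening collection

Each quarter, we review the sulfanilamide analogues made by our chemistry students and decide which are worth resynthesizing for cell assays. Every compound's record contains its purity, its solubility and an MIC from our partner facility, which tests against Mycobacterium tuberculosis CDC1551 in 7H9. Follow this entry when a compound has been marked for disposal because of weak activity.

1. Keep the compound for now. CDC1551 has faulty MetH, so when vitamin B12 represses its other methionine synthase, MetE, trapped folate makes it much more sulfonamide-sensitive. Host cells probably supply B12, which 7H9 lacks.
2. Request MICs without B12, with B12 (titrated from 1 µM), and with B12 plus 1 mM methionine, which checks for simple starvation.
3. Require drug-free growth in each medium, because B12 alone can stall CDC1551.
4. Divide the first MIC by the second, since large ratios flag candidates for macrophage testing.
5. Have MetH-intact H37Rv tested alongside, because gains in CDC1551 may not generalize.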